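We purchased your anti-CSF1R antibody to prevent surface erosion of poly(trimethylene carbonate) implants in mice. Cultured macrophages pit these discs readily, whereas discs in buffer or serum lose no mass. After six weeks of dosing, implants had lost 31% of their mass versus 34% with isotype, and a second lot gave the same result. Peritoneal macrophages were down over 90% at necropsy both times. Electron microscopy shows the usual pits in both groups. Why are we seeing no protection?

Most likely, macrophages are still present on your implants. Resident peritoneal macrophages depend heavily on CSF1R, whereas implants recruit Ly6C-high monocytes that are relatively resistant to blockade. Local signals such as GM-CSF can sustain these cells and the giant cells they form. Your peritoneal results show that both lots were active, and the pits suggest that cells still reached the polymer, so a third lot is unlikely to help.

The quickest check is to section any retained explants with their capsules attached and stain for CD68, Ly6G and nuclei, counting cells per length of surface. Don't rely on F4/80 or flow cytometry alone, because giant cells can stain weakly and are lost during digestion and filtering. Stain the disc face too, as adherent cells often stay behind when the capsule peels away. Even a large reduction would not rule macrophages out, since the remainder may be enough to erode the surface.

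If macrophages or giant cells persist, target their recruitment with Ccr2-deficient mice, or use clodronate liposomes, typically 200 microlitres intravenously two days before surgery and then 100 to 200 microlitres twice weekly. Liposomes penetrate capsules poorly and prolonged dosing can be toxic, so run a two-week pilot, scoring surface cells and pits. If you retain the antibody in combination, start it a week before implantation, since established giant cells are hard to remove. If cells and pits still remain, target their activity. Try esterase and oxidase inhibitors in your culture assay and, if oxidants matter, test discs in gp91phox-deficient mice, which lack the phagocyte oxidative burst.

If macrophages really are absent, including at days 3 to 14, neutrophils are the next candidate. Test whether they pit discs in culture, then add an anti-Ly6G arm, checking depletion at the implant with the same caution about survivors. Less likely, enzymes or oxidants in wound fluid are responsible, which serum would not fully reproduce. Discs implanted in chambers with 0.45 micron membranes should be protected if cell contact is required.

If your main goal is a longer-lasting implant, changing the material is more dependable than sustained depletion. Crosslinking generally slows erosion of this polymer, as does lowering its molecular weight, though the latter costs mechanical strength.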